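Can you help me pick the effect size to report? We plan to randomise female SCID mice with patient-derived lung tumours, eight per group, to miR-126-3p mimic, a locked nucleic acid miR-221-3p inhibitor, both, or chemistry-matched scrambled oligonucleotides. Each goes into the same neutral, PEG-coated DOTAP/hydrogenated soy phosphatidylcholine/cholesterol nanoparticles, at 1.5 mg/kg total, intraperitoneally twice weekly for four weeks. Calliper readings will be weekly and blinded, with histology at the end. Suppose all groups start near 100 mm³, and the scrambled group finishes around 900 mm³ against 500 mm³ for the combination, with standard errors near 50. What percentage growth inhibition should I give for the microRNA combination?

Report 50% tumour growth inhibition relative to the scrambled control, corrected for starting volume, with a rough 95% confidence interval of 35–65%.

The control tumours gained 800 mm³ and the combination tumours gained 400 mm³, so the calculation is 100 × (1 − 400/800) = 50%. Comparing final volumes alone gives 100 × (1 − 500/900), or 44%. Both conventions are used, so state your formula. The baseline-corrected version suits your question because the first 100 mm³ was there before treatment began.

Standard errors near 50 mm³ in each group translate to about seven percentage points on the inhibition estimate, assuming the starting volumes vary little. The 400 mm³ difference is between five and six times its own standard error, so it is well clear of noise. For the paper, calculate the interval from each mouse's change in volume and show the growth curves for all four groups.

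Repeated doses of oligonucleotide in lipid particles can stimulate interferon and inflammation, and SCID mice retain the macrophages and natural killer cells that could respond. To account for your result, though, that response would have to be much stronger with the combination than with the control. Your scrambled group receives the same particles, oligonucleotide chemistry, total dose, route and schedule, so any general inflammatory effect is already reflected in its 900 mm³. What remains would have to be peculiar to the active sequences, and nothing you describe points to that. There is no reason to discount the figure.

You could write: “After four weeks, the miR-126-3p mimic and miR-221-3p inhibitor combination inhibited tumour growth by 50% relative to chemistry-matched scrambled nanoparticles (final volumes 500 ± 50 versus 900 ± 50 mm³, mean ± SEM, eight mice per group).”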